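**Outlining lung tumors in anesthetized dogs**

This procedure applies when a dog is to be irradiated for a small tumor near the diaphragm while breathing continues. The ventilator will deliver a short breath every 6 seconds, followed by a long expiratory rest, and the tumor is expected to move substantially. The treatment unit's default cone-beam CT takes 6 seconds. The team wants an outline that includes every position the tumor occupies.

In lung phantoms, a fast scan can reduce a large, exhale-weighted motion envelope to little more than the target. Treat this as a risk in dogs.

1. Scan for about 60 seconds at the treatment ventilator settings, because a single breath can under-represent the brief inhale positions.
2. Compare the outline with a 4DCT maximum intensity projection, since the slow scan's accuracy also needs confirming in dogs.
3. Define the internal target volume on 4DCT, and never reduce it because the fast scan looks compact.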